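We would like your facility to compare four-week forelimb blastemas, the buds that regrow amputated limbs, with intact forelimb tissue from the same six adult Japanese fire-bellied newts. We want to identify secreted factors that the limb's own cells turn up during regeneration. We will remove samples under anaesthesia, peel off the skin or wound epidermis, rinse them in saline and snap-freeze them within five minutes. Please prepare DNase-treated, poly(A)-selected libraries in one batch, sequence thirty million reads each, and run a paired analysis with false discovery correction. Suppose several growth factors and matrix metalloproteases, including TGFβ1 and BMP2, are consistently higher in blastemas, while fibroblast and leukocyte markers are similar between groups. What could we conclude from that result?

Freezing within five minutes leaves little time for RNA decay or a transcriptional response to cutting, and both tissues receive the same handling. Pairing, a single library batch and false discovery correction make consistent differences credible. Removing skin and wound epidermis also largely excludes epithelial transcripts as their source.

Bulk sequencing nevertheless reflects which cells are present as well as what each expresses. Similar fibroblast and leukocyte markers argue against a simple excess of those populations. Intact limb contains more mature muscle, whose loss could raise the share of other transcripts, but that alone should lift fibroblast markers too.

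Neither marker set accounts for red blood cells. Blood keeps entering the regenerating limb, and red cells can accumulate in its immature, leaky vessels and surrounding tissue. A saline rinse removes surface blood while leaving those inside. Newt red cells retain their nuclei and contain polyadenylated RNA, so their transcripts pass through both DNase treatment and poly(A) selection. In this species they express secreted factors, including TGFβ1 and BMP2, as well as matrix metalloproteases, although results on this expression and on red cell accumulation in blastemas differ between labs.

If blastemas contain more red cells, or red cells that change expression after arrival, these very genes could rise without any resident cell turning them up. Fibroblast and leukocyte markers could remain similar, and the effect would recur in all six animals because it accompanies regeneration itself. Paired statistics would not separate it from a local response.

The result would establish that these transcripts are relatively more abundant in blastema tissue, including its blood, but would not show that the limb's own cells increased them. The risk of a red cell contribution is substantial, although its size is uncertain. Sequence red cells from the same newts so that candidate levels can be judged against globin and other erythroid transcripts in each sample. Also fix a piece of each tissue for in situ hybridisation with a red cell marker, and attribute a factor to resident cells only where its increase appears in them.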